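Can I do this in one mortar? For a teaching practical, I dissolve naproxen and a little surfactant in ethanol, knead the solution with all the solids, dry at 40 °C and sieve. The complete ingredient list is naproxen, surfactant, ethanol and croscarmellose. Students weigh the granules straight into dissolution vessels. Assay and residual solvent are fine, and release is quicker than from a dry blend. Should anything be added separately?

One mortar is fine. Holding an ingredient back becomes worthwhile when the formula includes microcrystalline cellulose, because drying drug solution with it can shift release in either direction. Reports conflict, so check addition before and after drying against a dry blend if you ever introduce it for flow.

Your list contains none. Croscarmellose, although derived from cellulose, is the swelling carrier you intend to load. Keep kneading everything together, give each student the same sieve fraction and drug dose, and have them plot release against the dry blend as planned.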